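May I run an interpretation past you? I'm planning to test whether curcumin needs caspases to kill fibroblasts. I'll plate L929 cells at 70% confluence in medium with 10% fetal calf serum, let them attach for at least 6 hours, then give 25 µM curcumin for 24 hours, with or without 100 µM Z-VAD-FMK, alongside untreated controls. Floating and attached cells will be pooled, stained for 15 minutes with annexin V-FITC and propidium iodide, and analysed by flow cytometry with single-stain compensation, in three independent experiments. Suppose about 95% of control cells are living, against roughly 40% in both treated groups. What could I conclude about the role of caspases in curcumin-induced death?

Let's imagine we report that curcumin kills without caspases and turn out to be wrong, despite healthy controls and good compensation. Working backwards, we find that we never saw what Z-VAD-FMK does alone. In many fibroblasts it does little, but L929 cells are a classic necroptosis model. Caspase-8 normally restrains RIPK1 and RIPK3, and blocking it in this line can trigger MLKL-dependent death, driven by the cells' own TNF.

How large would that effect have to be? If Z-VAD completely prevented curcumin-induced apoptosis but killed a little over half the cells by necroptosis, we would get the same 40% survival. Sublines vary, but 100 µM for 24 hours can readily kill on that scale in L929. The inhibitor could also divert cells already damaged by curcumin from apoptosis into necroptosis.

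Would our staining reveal the switch? We might see fewer annexin-positive, PI-negative cells with Z-VAD, which would be a hint. But late apoptotic and necroptotic cells both end up double positive, so one reading at 24 hours cannot reliably separate them.

We could therefore conclude that curcumin kills these cells, but not whether it needs caspases, because the inhibitor probably introduces its own route to death. We should add Z-VAD alone, expecting substantial killing, and run vehicle, curcumin, Z-VAD and the combination with and without the RIPK1 inhibitor necrostatin-1s. We should also check caspase-3 and PARP cleavage at earlier times. If Z-VAD plus necrostatin-1s rescues curcumin-treated cells while necrostatin-1s alone does not, that supports caspase dependence. If curcumin still kills when caspases are demonstrably blocked and Z-VAD's own toxicity is suppressed, we can argue for caspase-independent death.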